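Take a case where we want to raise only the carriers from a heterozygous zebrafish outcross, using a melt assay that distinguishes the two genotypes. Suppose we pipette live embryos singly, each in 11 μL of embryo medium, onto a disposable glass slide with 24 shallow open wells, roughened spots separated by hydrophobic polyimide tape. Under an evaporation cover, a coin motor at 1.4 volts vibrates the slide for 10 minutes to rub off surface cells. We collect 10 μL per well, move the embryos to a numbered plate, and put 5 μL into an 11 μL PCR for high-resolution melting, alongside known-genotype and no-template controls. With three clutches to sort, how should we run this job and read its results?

Let's start with how much template we get. If shaking releases roughly 10 to 50 cells, our 5 μL carries about 5 to 25 copies of each allele in a heterozygote. That amplifies, but a poor sample could lose one allele, making a carrier look wild type. We need exposed skin, so we use hatched or dechorionated embryos at about two to three days.

Could DNA cross between wells? Each droplet is a few millimetres wide and pinned by hydrophobic tape, and DNA cannot diffuse across a dry gap. To mimic a heterozygous melt, stray DNA would need to supply a sizeable share of the template, meaning roughly microlitres from a neighbour. A nanolitre splash carries only about a hundredth of a genome copy or less. With fresh tips and no merged drops, we can dismiss this.

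The medium makes up 45% of the PCR, but standard E3 adds only about 0.15 mM each of calcium and magnesium, against roughly 2 to 3 mM magnesium in the mix. Making our controls in the same medium covers any small melt shift.

So we run the job as planned, rinsing the embryos, loading and collecting promptly, and using a fresh slide per 24. We amplify a short product for about 40 to 45 cycles, with dilute genotype controls and medium blanks. Provided the blanks are clean, we raise embryos whose curves group with the heterozygous control, expecting about half of each clutch. Late, failed or ambiguous reactions get repeated from the remaining 5 μL before we call them.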